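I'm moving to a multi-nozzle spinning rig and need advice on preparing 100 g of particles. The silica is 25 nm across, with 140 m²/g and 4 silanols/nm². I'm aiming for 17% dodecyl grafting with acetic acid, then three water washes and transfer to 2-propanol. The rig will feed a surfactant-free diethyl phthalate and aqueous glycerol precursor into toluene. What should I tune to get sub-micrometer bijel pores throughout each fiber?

Most people would start by varying the silane dose and checking contact angles on dried films. That overlooks the acidity of the washed particles, which remain at about pH 3. Its effect is large: at 13% grafting, acidic particles give pores around ten times wider than particles set to pH 8. The films hardly register this, even though a difference in particle charge is most likely behind it.

Keep your 17% target. Moles of silane equal target fraction × mass × specific area × silanol density / Avogadro's number, which comes to about 16 mmol for your batch.

After the third wash, stir 0.1 M NaOH into the aqueous dispersion until it holds at pH 7, the value that suits 17% grafting. Add it slowly, since silica dissolves beyond pH 10. Only then centrifuge and redisperse twice in 2-propanol, to 30–40 wt% solids.

Inspect the fibers from core to rim by confocal microscopy, expecting some aligned water cavities among the fine pores. Set the batch to pH 7 before spending any time tuning the rig.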